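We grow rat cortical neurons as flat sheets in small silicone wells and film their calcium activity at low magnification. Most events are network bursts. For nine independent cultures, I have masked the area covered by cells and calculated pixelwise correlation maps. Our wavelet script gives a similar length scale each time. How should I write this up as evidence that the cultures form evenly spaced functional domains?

When a whole sheet bursts together, its masked correlation map resembles a flat tabletop. Wavelets can respond to the rim, so matching wells may yield matching length scales without any domains.

Before writing, put a uniform map through every culture's own mask and the same script. Should the script remove the mean, substitute a smooth, nonrepeating falloff with matched noise. Run a paired test across cultures, giving both wavelengths and a confidence interval for their difference. Claim regular domains only if patches visibly repeat and your estimates depart from these controls.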